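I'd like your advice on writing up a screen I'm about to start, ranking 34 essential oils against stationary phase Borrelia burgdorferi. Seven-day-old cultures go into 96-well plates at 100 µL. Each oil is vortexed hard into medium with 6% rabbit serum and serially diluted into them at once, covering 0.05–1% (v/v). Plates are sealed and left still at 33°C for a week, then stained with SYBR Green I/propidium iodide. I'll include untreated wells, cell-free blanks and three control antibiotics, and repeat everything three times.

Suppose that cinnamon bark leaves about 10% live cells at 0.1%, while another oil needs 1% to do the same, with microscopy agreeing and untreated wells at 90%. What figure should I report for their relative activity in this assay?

I start from equal killing at 0.1% and 1%, which is a tenfold ratio, and ask what could make that wrong while the controls look fine.

My first thought is delivery, since neither antibiotics nor untreated wells show whether an oil stayed dispersed. Cinnamaldehyde is much more water soluble than many terpenes, and droplets can rise during a still week. To erase the ratio through a dosing error, though, the second oil would have to be underdelivered about tenfold relative to cinnamon. Hard vortexing followed by immediate dilution should transfer roughly the intended amounts, and serum proteins and lipids help keep oil dispersed. Any later separation happens within the well, where droplets continue to feed the medium. The dissolved concentrations may well differ by something other than tenfold, but that partitioning is part of how each oil performs in this assay. It would matter for a claim about intrinsic molecular potency.

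I also wonder about vapour passing between wells over a week at 33°C. A close-fitting seal limits this, and transfer strong enough to kill most cells should also harm nearby untreated wells. With those at 90% and interspersed among the oils, I doubt it explains the gap.

Finally, droplets could take up dye or scatter light and distort the green-to-red ratio. That would need to mimic a large change in survival, and microscopy agreeing with the plate reading makes it unlikely.

I would report cinnamon bark as about ten times as active in this assay by nominal concentration, leaving about 10% live cells at 0.1% versus 1% (v/v) after seven days, against 90% untreated. I would give the dilution spacing, which limits the ratio's precision, and state that viability means membrane integrity by staining. If 0.05% cinnamon also reaches that endpoint, the figure becomes at least twentyfold.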